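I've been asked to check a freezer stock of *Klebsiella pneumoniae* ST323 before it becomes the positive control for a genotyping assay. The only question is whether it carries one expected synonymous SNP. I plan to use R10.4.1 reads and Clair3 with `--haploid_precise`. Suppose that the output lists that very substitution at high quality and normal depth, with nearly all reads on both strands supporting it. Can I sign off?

What could this option do to mislead me? In ST323 nanopore data, it drops some real SNPs without notice after Clair3 calls them heterozygous. If my site were absent, I'd want another caller before declaring it reference. If I were drawing clusters, I'd also validate the mapping and compare close cases with polished assemblies.

But my one SNP is in the output, with strong support in both directions. Losing other records cannot undermine it. I'll record the allele as confirmed and release the stock.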